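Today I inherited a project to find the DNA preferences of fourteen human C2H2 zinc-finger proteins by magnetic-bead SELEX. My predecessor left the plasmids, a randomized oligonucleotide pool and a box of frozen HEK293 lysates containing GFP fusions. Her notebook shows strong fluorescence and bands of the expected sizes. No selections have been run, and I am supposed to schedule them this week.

Those bands establish expression, but preparations that never yield a motif usually look just as good. Being made in human cells is no assurance either, as I would expect only two or three motifs from this box. Wheat germ extract should give roughly seven or eight, though that is a loose estimate. I will move the inserts into an SP6 eGFP vector, express them in wheat germ and judge them by reproducible motif enrichment. The lysates can stay frozen until I know which proteins need a second chance.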